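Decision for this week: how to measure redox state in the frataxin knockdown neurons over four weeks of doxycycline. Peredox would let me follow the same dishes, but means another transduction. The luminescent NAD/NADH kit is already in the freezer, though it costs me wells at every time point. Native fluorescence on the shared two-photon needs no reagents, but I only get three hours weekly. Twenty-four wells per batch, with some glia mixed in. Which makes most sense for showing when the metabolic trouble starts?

I'd use the two-photon. It lets me revisit the same dishes and separate neurons from glia, and its signal is weighted toward mitochondria, where frataxin loss acts first. Standard Peredox reports cytosolic NADH/NAD+, which may change later, and the kit averages both cell types.

- I'll split the 24 glass-bottomed wells into six each of knockdown and control hairpin, with and without doxycycline. The doxycycline control matters because the drug inhibits mitochondrial translation and can add fluorescence.

- I'll image at baseline and weekly. Five minutes per well covers about three fields and leaves an hour for setup and controls. Starting doxycycline three or four days later relative to my slot in alternate batches will fill the gaps.

- Starting settings are 750 nm excitation with emission around 460 nm for NAD(P)H, and 890 nm with emission around 525 nm for flavins. I'll use phenol red-free medium at 37 °C, keeping power low and gain and time since feeding constant. Lifetime is worth adding if available.

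- Spare wells get 1 µM rotenone or FCCP first, which should lower and raise flavin/(flavin + NAD(P)H), respectively. Knockdown could go either way, since it impairs both NADH production and oxidation.

- I'll outline neuronal somata, confirm their identity with MAP2 staining at the end, and average by well across at least three batches. Frataxin knockdown needs confirming in sister wells.

I'll define onset as the first time point where knockdown departs from the doxycycline control and stays apart. Resting redox can hold despite early damage, so aconitase activity in sister wells is a useful check for trouble starting sooner.

Peredox becomes the better choice if I need daily readings or the drug controls barely shift the native signal. The kit can wait for one supporting measurement around the apparent onset. This week's slot goes to the drug test and, if that works, baseline images.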